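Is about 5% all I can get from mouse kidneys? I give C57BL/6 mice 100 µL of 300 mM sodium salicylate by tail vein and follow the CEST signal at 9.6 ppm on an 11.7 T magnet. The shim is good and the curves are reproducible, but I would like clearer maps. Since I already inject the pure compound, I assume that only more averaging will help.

Try the same volume and molarity of freshly dissolved aspirin DL-lysine. Injecting the molecule you detect does not set the ceiling on contrast. Although aspirin starts out silent, esterases release salicylate from it within minutes, and delivery apparently matters more than that brief delay. Expect a faster rise and perhaps three times your present signal. The evidence for that ratio is slim, so run both agents yourself, scanning through their shared peak at 30–40 minutes. First confirm that your mice tolerate the dose, which is roughly 240 mg/kg of aspirin.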